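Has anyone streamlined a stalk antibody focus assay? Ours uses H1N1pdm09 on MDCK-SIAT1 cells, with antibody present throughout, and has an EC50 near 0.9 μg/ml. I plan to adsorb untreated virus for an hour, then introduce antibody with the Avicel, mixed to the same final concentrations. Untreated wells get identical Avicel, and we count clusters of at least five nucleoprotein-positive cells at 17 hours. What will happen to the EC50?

**Best answer:** Dilution by the overlay is the obvious concern, but you have matched the final concentrations.

More interesting is that your treatment starts after the first event, while your scoring rule demands further events. When something must pass several stages to be counted, stopping it at a later stage removes it from the count just as surely as stopping it at the outset.

Your virus will enter freely, but a lone infected cell scores zero. To become a focus it must infect neighbours, with antibody present the whole time. The stalk seems more exposed on infected cells than on virions, so the antibody probably binds new HA and interferes with progeny. Your EC50 may well stay near 0.9 μg/ml. Assuming that a fusion blocker must meet the virus first could cost you a needless step, or persuade you to cut the wrong one.

In this format the overlay can account for nearly all the potency. The antibody for which this is established works equally well without preincubation, but looks about ten times weaker without the overlay dose. As that is only one antibody in one cell line, verify yours. Run your old and new schedules beside a washout arm, at least in triplicate, extending washout to about 90 μg/ml. Divide each EC50 by the continuous value. If overlay-only gives a ratio near one, within replicate variation, adopt it, and keep the five-cell threshold fixed.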